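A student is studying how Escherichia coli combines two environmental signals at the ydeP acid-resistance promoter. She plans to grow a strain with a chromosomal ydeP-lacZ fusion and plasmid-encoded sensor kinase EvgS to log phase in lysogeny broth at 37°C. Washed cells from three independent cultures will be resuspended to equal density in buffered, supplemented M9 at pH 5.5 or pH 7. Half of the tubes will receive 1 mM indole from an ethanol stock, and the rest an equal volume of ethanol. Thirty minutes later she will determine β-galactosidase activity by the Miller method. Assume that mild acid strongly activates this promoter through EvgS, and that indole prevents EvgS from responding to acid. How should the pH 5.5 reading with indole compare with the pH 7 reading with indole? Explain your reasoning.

A lacZ fusion reports promoter activity through the β-galactosidase that accumulates in the cells. The enzyme is stable, so each reading includes the basal amount made during growth in broth plus whatever is made during the 30-minute treatment. The Miller method measures it in permeabilised cells in neutral assay buffer and normalises for cell density.

All tubes from a culture start with the same basal amount. Without indole, pH 5.5 activates EvgS, which phosphorylates EvgA and turns on ydeP, so activity rises well above that level. At pH 7 there is no acid signal. At pH 5.5 with indole, the signal is present but EvgS cannot respond.

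Could indole in acid lower the reading by affecting the reporter itself? To alter this comparison, it would have to inactivate existing enzyme or change basal accumulation substantially at one pH only. Both samples are assayed at the same neutral pH with the indole diluted, and 1 mM is about what E. coli produces in rich medium, below the several millimolar that seriously disrupts membrane potential. Any modest slowing of synthesis would have little effect on two uninduced samples over half an hour.

The two readings with indole should therefore be about equal, both low and close to the pH 7 ethanol control. Indole removes the acid induction, so only the pH 5.5 sample without indole should be high.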